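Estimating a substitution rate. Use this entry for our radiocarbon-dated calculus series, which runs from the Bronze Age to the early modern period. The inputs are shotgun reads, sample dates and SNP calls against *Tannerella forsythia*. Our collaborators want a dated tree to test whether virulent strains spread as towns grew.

1. Set the existing calls aside. *Candidatus* Tannerella abscondita, frequent in ancient calculus, maps to this reference but lacks prtH and forsylisin. A clock would treat that sister species as an early, less virulent strain, distorting the dates.
2. Assemble each sample de novo and bin it, because mapping cannot establish identity.
3. Group the bins with genus-wide genomes at 95% average nucleotide identity, checking against marker trees, to delimit species.
4. Remap competitively and date each species separately, omitting mixtures, so that differences between species stay out of the rate.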